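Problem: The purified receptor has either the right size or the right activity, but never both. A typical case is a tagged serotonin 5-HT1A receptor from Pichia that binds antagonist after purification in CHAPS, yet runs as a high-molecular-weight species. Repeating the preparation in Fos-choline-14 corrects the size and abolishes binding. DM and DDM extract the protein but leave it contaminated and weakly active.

**Likely cause:** CHAPS dissolves the membrane incompletely, while Fos-choline-14 alone inactivates the receptor.

**Remedy:** Add a little CHAPS to the Fos-choline-14 preparation. Extraction calls for 0.25% Fos-choline-14 with 0.1% CHAPS (w/v), and five minutes at room temperature is enough. Affinity and size-exclusion buffers call for 0.1% apiece. Maintain 1 µM ligand throughout, along with cholesteryl hemisuccinate at a 1:10 weight ratio to detergent.

**If large species persist:** Check whether CHAPS outweighs Fos-choline-14 in any purification buffer. Phasing out the harsher detergent, or raising CHAPS to its critical micelle concentration of about 0.5%, encourages oligomers and aggregates. CHAPS needs no micelles of its own to protect binding in this mixture. Restore Fos-choline-14 to at least equal weight.

**If monomers bind poorly:** Run a CHAPS series with Fos-choline-14 unchanged, and select the minimum that preserves activity. Assay the monomer fractions specifically, since active oligomers can flatter a whole extract.

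**Limits:** Experience is confined to melatonin receptor MT1 and a few compositions. Validate your own product by saturation binding and negative-stain particle sizing.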